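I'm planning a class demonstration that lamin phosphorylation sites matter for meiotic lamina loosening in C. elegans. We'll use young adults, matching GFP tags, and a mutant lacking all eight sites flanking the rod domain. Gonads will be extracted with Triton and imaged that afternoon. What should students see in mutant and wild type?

You are resting a comparison on one strong treatment, which can conceal a defect whenever enough activity remains to give the full response. That is probably why a two-site lamin mutant extracts normally even though unextracted gonads show little of the usual shift from rim to interior.

Your strain, though, lacks all eight sites. It resists extraction and is a standard control for this assay, so the ordinary method will serve. Wild type should lose rim signal at meiotic entry and regain resistance by mid-pachytene, while the mutant keeps its signal. Go ahead with five minutes in 0.5% Triton X-100 in PBS and ten in 2% formaldehyde, then compare meiotic with mitotic rims in each gonad.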